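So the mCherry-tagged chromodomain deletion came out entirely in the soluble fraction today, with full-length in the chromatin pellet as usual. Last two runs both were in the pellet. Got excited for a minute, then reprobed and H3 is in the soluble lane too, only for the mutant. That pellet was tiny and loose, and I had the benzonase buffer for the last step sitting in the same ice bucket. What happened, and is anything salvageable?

Most likely the mutant got benzonase buffer at the lysis step. Digested chromatin releases H3 and bound proteins, leaving just that sort of tiny, loose pellet. Less likely, you aspirated part of the pellet or overlysed that sample, though neither explains a complete shift as well.

Today's mutant sample can't tell you about chromatin binding, and respinning won't undo digestion. The full-length sample is fine, and your two earlier runs stand.

To confirm, treat leftover soluble fractions with RNase and proteinase K, clean up the DNA and run it on 1.5% agarose. Short fragments indicate nuclease, while long DNA indicates pellet carryover. Complete digestion may leave nothing visible.

For the repeat:

- Process both constructs together from equal cell numbers, using one tube of lysis buffer.
- Add benzonase to its buffer only when you reach the last step.
- Load equal cell equivalents of input, soluble and chromatin fractions, and check H3 and tubulin before mCherry.

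The deletion could still weaken binding without releasing the protein at low salt, so split the nuclei and extract one half sequentially with 150, 300, 450 and 600 mM NaCl. Earlier elution of the mutant, with H3 still pelleted, would be worth getting excited about. If it resists both salt and benzonase, suspect aggregation and look for mCherry clumps in the cells.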